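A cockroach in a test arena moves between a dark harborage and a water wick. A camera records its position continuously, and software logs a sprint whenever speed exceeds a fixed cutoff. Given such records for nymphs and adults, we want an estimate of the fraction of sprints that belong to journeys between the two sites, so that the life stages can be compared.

Suppose an insect accelerates uniformly from rest at rate a. It reaches the cutoff v after time v/a, having already covered v²/(2a). Braking at rate b likewise hides the final v/b seconds and v²/(2b) of distance.

With v = 20 cm/s and a = b = 25 cm/s², each hidden end lasts 0.8 s and spans 8 cm. Any zone occupied only within those ends is absent from the sprint. Consequently, two insects making identical journeys can receive different labels merely because one accelerates more gently.

Recovering both ends requires the window [onset − w, offset + w], where w ≥ max(v/a, v/b). Start near 1 s. Label each sprint and its widened window as harborage, wick, both or neither, and calculate each insect's fraction of “both” under each definition. Report the two, basing the comparison of journeys on the widened version and sprint kinematics on the original.

Real acceleration is uneven, so check w against video and the return of sprint-aligned speed to baseline, then halve and double it. Widening can only add zones, so compare with sprint-free windows of equal length matched for insect, test period and starting zone.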